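A skin biologist would naturally assume that the genetic label Lrig1-CreER marks only upper-layer fibroblasts in mouse embryos. Induced efficiently, it marks deeper ones too, possibly through weak expression or later mixing, and these can be mistaken for cells that migrated.

Similarly, a surface-marker rule that isolates glial progenitors from spinal cord yields mostly neurons in embryonic rat dorsal forebrain, because they share the markers. Stricter sorting keeps them while reporting excellent purity. Both labels cover more cells than their reputations suggest.

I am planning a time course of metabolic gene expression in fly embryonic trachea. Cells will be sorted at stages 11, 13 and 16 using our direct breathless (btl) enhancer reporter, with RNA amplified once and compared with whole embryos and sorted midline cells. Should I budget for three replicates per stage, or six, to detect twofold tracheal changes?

Either budget lets a single marker define the tissue. Whatever else carries that marker returns in every replicate, so repetition just measures the mixture more precisely. My equivalents of the deep fibroblasts and the neurons are fluorescent cells outside the trachea. If their share shifts with age, I could report that shift as tracheal regulation.

Such cells are known to exist. Beyond trachea and midline, btl labels amnioserosa, lateral ectoderm and endoderm, and I should expect only about twofold enrichment of trachealess. Midline subtraction won't make that tracheal. The forebrain neurons can be lost through a week's culture, but culture would destroy my time course, so the label has to change. I'll try two labels that overlap only in trachea, image whole embryos at all three stages, and test pilot sorts by qPCR for each of those tissues. Then I'll set replicate numbers from the variance of the validated sort.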